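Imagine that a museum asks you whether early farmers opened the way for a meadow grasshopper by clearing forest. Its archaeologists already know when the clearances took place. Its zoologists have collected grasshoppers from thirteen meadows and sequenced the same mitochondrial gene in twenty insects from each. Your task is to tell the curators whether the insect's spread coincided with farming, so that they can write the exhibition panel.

Most of you would fit a spatial expansion model, see that it isn't rejected, and hold its date against the archaeology. But suppose the grasshopper spread twice. Its histogram of pairwise differences may have two peaks beyond zero, and your model can draw only one. It tends to take the dominant peak, and it can pass anyway. One meadow now supports the farming story while its neighbor contradicts it, although they share a history.

So look at which peak τ follows in every meadow. Next, combine meadows with no major barrier between them, and ask whether the combined peaks also turn up locally. If two do, resist averaging. Simulate one expansion, then two in succession, a thousand times each with your sample sizes. Do your curves resemble the mean and lie within the 95% envelope? Do single runs differ as the meadows do?

Only then convert each supported peak to years. Multiply its mode by generation time, and divide by twice the whole sequence's mutation rate per generation. Try several rates, because a tenfold slower clock makes everything tenfold older. And tell the curators that two waves remain a hypothesis. Old lineages meeting again can look similar, so you need haplotype maps and nuclear genes.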